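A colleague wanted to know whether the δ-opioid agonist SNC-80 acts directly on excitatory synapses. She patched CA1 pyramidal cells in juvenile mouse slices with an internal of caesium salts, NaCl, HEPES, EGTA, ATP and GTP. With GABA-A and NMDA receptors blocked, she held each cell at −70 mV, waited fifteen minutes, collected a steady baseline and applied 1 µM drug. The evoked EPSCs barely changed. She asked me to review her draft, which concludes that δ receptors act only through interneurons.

That conclusion would dismiss an effect her pipette may already have used up. Polyamines restrain calcium-permeable AMPA receptors even at −70 mV, and dialysis removes them. EPSCs can more than double within about ten minutes, so her steady baseline may be the plateau after an unseen rise. Both δ agonists and tianeptine can enhance EPSCs with inhibition blocked, apparently by lifting this same restraint.

I advised her to repeat the experiment with 100 µM spermine in the internal, interleaving cells without it. She should record from break-in and divide the mean amplitude at 10–15 minutes by that of the first 30 seconds. A value near one indicates stability, while a large rise suggests washout. She can then apply SNC-80 and measure 10–20 minutes later. Laboratories have had mixed results, so she needs this comparison in her own slices.

If she extends the work to µ agonists, she should add field recordings with and without GABA-A blockade, because some show only disinhibition even with native polyamines intact.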